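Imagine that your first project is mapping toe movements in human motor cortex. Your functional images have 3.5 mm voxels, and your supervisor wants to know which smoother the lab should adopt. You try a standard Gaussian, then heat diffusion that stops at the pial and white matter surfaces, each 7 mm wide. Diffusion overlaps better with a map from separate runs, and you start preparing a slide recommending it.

Now picture a ball and a coin of equal diameter. The coin holds much less, and your cortical kernel is that coin. It may have won by averaging less.

Your slide needs two more bars. One is no smoothing. The other is a Gaussian shrunk to remove as much noise as diffusion does. To find it, repeatedly smooth unit-variance white noise on each person's grid and graph, and match the gray matter median of one over the output variance. Beating that Gaussian supports anatomy. Losing to unsmoothed data means diffusion still hurt agreement.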